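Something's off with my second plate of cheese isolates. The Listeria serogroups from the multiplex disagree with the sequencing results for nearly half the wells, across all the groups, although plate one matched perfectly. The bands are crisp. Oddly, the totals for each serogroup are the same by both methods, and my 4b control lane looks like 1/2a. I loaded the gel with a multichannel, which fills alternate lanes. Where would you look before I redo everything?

Look at the lane order first, because I suspect the PCR is fine and the gel is being read against the wrong map. Identical totals suggest shuffled samples, and a 4b would have to lose two bands and gain another to look like 1/2a. About half could still agree by chance if one or two serogroups dominate.

I'd check in this order:

1. Re-read the gel photo allowing for interleaving. Loading row A and then row B into the gaps gives A1, B1, A2, B2 and so on, or A1, A2, B1, B2 if you loaded by column. Work out where the 4b control really landed and look for its pattern there. Also try the two passes swapped, and check for an offset from the ladder.
2. If that fails, test a reversed orientation. A plate turned through 180 degrees swaps A1 with H12, while a reversed pipette flips each row or column. The blank is your best landmark. Ask what you did differently for plate one, too.
3. If the control is still wrong, suspect a transfer error between the DNA and PCR plates, and compare the two layouts. A mis-sorted sequencing sheet is only worth chasing if the control comes right and the isolates don't, since it couldn't change your control lane.

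Accept a new map only if one simple rule fixes the controls and essentially all the mismatches together. Keep the original reading and record the correction.

To confirm it, run leftover product from six to eight discordant wells plus the control, loading singly in a known order. If they now match the sequencing, the problem was at the gel and no new PCR is needed. If they don't, repeat those few from the source DNA, then from fresh colonies if necessary, before redoing the plate.

Next time, place the controls and blank asymmetrically and print the sample sheet in gel lane order, so any shuffle shows immediately.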